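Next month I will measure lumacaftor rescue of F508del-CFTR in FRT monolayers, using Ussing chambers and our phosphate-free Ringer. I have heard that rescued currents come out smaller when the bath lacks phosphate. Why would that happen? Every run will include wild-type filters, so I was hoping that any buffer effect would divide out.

Dividing by wild-type is standard, but should not help here: omitting phosphate lowers lumacaftor-rescued current roughly 2.5- to 4-fold without detectably changing wild-type current.

Sodium-coupled phosphate uptake is probably involved. Once inside, phosphate might help the mutant channel open, although leaving out the salts could instead shift potassium, pH or free calcium.

You can act without settling the mechanism. Make your Krebs-Ringer with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, and keep sodium on the apical side. Judge lumacaftor from those recordings, and report its rescue as specific to that buffer.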